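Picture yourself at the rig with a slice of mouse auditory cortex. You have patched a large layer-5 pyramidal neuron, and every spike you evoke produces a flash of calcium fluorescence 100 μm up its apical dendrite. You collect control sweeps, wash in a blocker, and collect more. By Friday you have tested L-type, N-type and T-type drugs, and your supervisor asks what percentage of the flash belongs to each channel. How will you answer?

The calcium a spike admits depends on that spike's height and width, and calcium channel blockers can change both. When you write 1 − drug/control, you assume they changed neither.

In these dendrites, the T-type drugs ML218 and NNC 55-0396 together can make the spike smaller. Fewer channels of other types should then open, and you would charge the whole loss to T-type channels. N-type block can do the opposite. It deprives BK potassium channels of their trigger, repolarization slows, and calcium can rise by roughly a quarter. Your formula now gives a negative contribution! Other laboratories have mixed findings, so check for yourself, and check again whenever you change species, cell type or location.

Start with fast calcium measurements, using 2 mM Cal-520FF at around 20 kHz. Fit a product of sigmoids to ΔF/F, and take its derivative to estimate when current flows.

Now comes the part that matters most. For every blocker, watch voltage at that same spot, delivering the drug the same way. You may use other cells. Give JPW1114 30 minutes to load, repatch without it, and image at 20 kHz. Correct bleaching, average about four sweeps, and gather eight to ten cells.

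Ask whether the height changed. Then line up the peaks and subtract control from drug. Does the difference exceed prestimulus noise at 0–0.5, 0.5–1 or 1–2.5 milliseconds after the peak? Widening in that first interval, before the calcium current peaks, suggests tightly coupled BK channels.

If you find early widening or extra calcium, take BK out first with 1 μM iberiotoxin, then add your blocker. Divide the signal with both by the signal with iberiotoxin alone, and subtract from one. A rise that turns into a fall supports coupling, though you are now describing a broadened spike.

If the spike shrinks, report that alongside the calcium loss, leave the share undecided, and try a chemically different blocker.

So give your supervisor a channel's percentage only where block is selective and the local spike holds steady. Without voltage data, you have drug-sensitive fractions that may include spike changes, and you cannot rank the sources.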